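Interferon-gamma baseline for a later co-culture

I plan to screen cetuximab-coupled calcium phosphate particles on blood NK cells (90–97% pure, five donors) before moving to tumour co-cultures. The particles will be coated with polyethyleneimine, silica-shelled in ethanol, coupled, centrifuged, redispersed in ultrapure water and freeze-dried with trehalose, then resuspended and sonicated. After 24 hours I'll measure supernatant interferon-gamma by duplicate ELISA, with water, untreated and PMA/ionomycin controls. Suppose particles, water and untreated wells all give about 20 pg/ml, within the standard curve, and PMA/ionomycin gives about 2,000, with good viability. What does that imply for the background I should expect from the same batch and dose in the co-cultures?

The hundredfold response to PMA/ionomycin shows that the cells can secrete interferon-gamma, and 20 pg/ml is a measurable baseline that the particles leave unchanged.

Endotoxin could enter during preparation, and purified NK cells are poor detectors of it because their response depends largely on cytokines from monocytes or dendritic cells. The screen therefore does not certify the batch as endotoxin-free. However, there is no activation here to misattribute, and adding an ordinary tumour line supplies no such accessory cells. Whatever the batch contains has already been tested with the residual non-NK cells. The concern would become substantial only with PBMCs or added myeloid cells.

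Particles could also adsorb the cytokine and hide secretion, but they would have to remove almost exactly the induced amount across five donors, which is unlikely.

The same batch and dose should therefore add little or no interferon-gamma background of their own, leaving about 20 pg/ml in wells containing only NK cells and particles. Tumour cells may raise secretion themselves, so NK cells plus tumour without particles provide the co-culture reference. A further rise with EGFR-positive targets would most likely be a target-dependent effect, such as bound cetuximab engaging CD16.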